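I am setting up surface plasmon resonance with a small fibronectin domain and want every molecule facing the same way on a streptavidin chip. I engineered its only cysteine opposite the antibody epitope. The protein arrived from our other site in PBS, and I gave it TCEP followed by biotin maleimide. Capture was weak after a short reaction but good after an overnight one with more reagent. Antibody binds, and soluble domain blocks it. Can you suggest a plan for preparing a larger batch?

Hold off on scaling up the overnight reaction. A free surface thiol should react quickly, so needing a whole night suggests that yours may be tied up in a disulfide dimer. Biotin maleimide, just like a maleimide dye, slowly modifies amines. Protein tethered through assorted lysines would be captured, bind antibody and show competition, all while facing in different directions.

1. Find out whether your reduction worked. On an SDS gel without reducing agent in the loading buffer, compare the stock, your TCEP treatment, and 10 mM DTT for 30 minutes at room temperature. Watch the band at twice the domain's mass, and alter concentration or duration until essentially everything is monomeric. Certain engineered dimers resist TCEP yet open with DTT. The support for this is slim and comes from another protein, so trust your own lanes.

2. Apply the successful treatment to fresh, unbiotinylated stock.

3. Desalt rigorously, as residual DTT will quench the reagent. Have the biotin maleimide ready so that the cysteine has little time to reoxidize.

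4. Start with a fivefold molar excess for two hours at room temperature, around pH 7.4. Remove free reagent, which would otherwise occupy the streptavidin. If coupling is still weak, troubleshoot steps 1 and 3 and keep the reaction short.

5. Process the domain without the cysteine in parallel. It should show hardly any capture.

6. Check by intact mass for about one biotin per molecule. A streptavidin blot is also informative, because a biotinylated dimer that DTT can split must carry its tag outside the cysteine.

7. Submit a tryptic digest for tandem mass spectrometry, since one biotin on a lysine weighs the same as one on cysteine. Ask for your reagent's adduct and its hydrolyzed form, 18.011 Da heavier, to be searched on cysteine, lysine and the amino terminus.

Prepare the large batch once the map shows biotin on the cysteine alone.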